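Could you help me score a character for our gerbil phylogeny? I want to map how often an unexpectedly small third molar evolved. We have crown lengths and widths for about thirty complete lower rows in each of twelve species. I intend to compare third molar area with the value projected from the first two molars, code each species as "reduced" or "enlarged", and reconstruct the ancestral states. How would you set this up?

Score the character by length as well as area, using the same jaws. Where widths and lengths change differently along the row, a species can switch states between measures, altering your count of origins. Neither measure is established as the right one.

For each species and measure, bootstrap a 95% interval for mean (M3 − 2M2 + M1)/M1. Code wholly negative intervals as reduced, wholly positive ones as enlarged, and the rest as uncertain. Run and report both reconstructions, labelled by measure. How common reversals are is unknown, so check each species and inspect width ratios wherever codes conflict.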